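Read hastily, a feeble DNA-copying enzyme with a loop deleted proves that the whole loop matters. In fact, the published deletion boundaries can include a single hinge residue that positions the DNA, and putting it back is enough to revive the enzyme.

It is equally tempting to conclude that binding RNA caps restrains influenza polymerase, because a mutant unable to bind them travels faster. That mutant has also let go of the host's transcription machinery, which probably accounts for some of its speed. Both readings overlook collateral damage, and so exaggerate the role of the chosen target.

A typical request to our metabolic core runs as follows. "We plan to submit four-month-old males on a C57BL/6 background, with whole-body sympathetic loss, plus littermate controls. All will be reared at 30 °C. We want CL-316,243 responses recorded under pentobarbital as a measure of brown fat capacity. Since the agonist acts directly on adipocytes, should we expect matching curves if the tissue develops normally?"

That expectation assumes that only the function of interest is missing, whereas any other loss along the way can lower the output. The agonist bypasses the nerves to fat, but does not replace those to the heart and vessels, the counterparts of the hinge and the host contact. Expect a blunted curve even with normal tissue, probably because these mice cannot maintain oxygen delivery under anesthesia. It would be easy to misread as lost thermogenic capacity.

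We therefore advise testing such mice awake, which should close much of the gap, although males may retain some. Allow 90 minutes at 33 °C, give saline to measure the disturbance from handling, and let it subside before injecting 1 mg/kg CL. To check a residual deficit, reserve fresh brown fat for respirometry with successive CL (1.25 µM), oligomycin (1 µM) and FCCP (10 µM).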